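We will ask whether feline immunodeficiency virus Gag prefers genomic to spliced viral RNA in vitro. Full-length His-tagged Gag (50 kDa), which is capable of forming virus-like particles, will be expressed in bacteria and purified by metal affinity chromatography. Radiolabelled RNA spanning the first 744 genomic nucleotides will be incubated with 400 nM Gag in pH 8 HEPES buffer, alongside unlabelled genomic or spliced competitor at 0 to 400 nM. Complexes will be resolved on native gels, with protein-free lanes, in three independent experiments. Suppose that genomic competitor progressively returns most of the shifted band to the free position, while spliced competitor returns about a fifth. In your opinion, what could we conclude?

You could conclude that, under these conditions, Gag binds the genomic RNA in preference to the spliced RNA. Over the same concentration range, genomic competitor frees most of the probe, whereas spliced competitor frees only about a fifth. The protein-free lanes establish where unbound RNA runs, and three independent experiments will show how reproducible the difference is.

Because this Gag can assemble into particles, one might wonder whether it has already clumped and is simply trapping the probe. For that to explain the result, the clumps would have to capture genomic RNA efficiently while largely ignoring spliced RNA, which would itself be selective binding. Indiscriminate sticking should be competed by both RNAs, and physical entrapment should be relieved poorly by either. Both titrations also use the same protein at the same concentration. A graded return of probe to the free position that depends on which competitor is added therefore supports a real preference, whatever the oligomeric state of Gag.

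The modest competition by spliced RNA is also reasonable. The nucleocapsid domain has a general affinity for RNA, and the two transcripts share the leader upstream of the major splice donor. Their difference suggests that stronger binding depends on sequence downstream of that donor, or on a structure that forms only when this sequence is present. Plotting the fraction bound against competitor concentration would show the size of the preference.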